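Dear Ines,

How much is left when something has been switched off? Bacterial engineers find that T7 promoters keep expressing even under saturating repressor. The stronger the promoter and the more polymerase present, the larger the leak, possibly because polymerase slips in after DNA replication, before the repressor returns.

Worm researchers have a promoter deletion that disrupts behaviour, yet spares a phase of one neuron's calcium response that losing the whole gene abolishes. Nobody knows why, although leftover expression is one possibility. In both fields, an impairment is easily mistaken for an absence. Now to your plan.

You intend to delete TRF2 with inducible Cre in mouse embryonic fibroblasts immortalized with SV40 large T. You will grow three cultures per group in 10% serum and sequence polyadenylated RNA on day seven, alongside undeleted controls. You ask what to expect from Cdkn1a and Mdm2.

Your prediction rests on an inhibitor holding against a strong push, and whatever escapes an inhibitor can grow with the push. Large T corresponds to the repressor, and a week of uncapped telomeres to the abundant polymerase. Like the worm mutant, your cells still have the gene. Predicting flat targets would therefore underestimate the response, though neither comparison tells us by how much.

These fibroblasts are not p53-null. Under sustained uncapping they induce p53 targets and stop proliferating, probably because enough p53 escapes large T. Expect Cdkn1a to be clearly up, and Mdm2 up by a less certain amount. Measure both by qPCR against your controls, add Gdf15 because Cdkn1a can rise without p53, and test the ranked genes for Hallmark p53 enrichment before attributing anything to p53 inactivation.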